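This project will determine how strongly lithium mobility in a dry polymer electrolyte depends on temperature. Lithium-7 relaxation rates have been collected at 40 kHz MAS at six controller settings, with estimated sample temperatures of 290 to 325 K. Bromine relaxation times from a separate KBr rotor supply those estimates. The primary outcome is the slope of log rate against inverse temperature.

Before fitting, we will record KBr T1, KBr shift and sealed neat methanol at the electrolyte's settings, spinning rate and flows. The KBr readings can diverge by roughly 10 K, and T1 can enlarge spans by half while following the controller. Because evidence is inconsistent across laboratories, this needs local verification.

Drift-corrected shifts will be converted at −0.025 ppm/K from a slow-spinning anchor. Methanol's peak separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² over 180–330 K. Methanol will define the axis if a second span falls within 2 K of its own. Without any agreement, we will report every scale's slope.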